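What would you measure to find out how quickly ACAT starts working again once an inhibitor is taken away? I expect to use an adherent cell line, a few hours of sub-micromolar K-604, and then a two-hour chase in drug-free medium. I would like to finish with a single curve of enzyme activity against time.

Measure lysate activity in mixed micelles containing excess cholesterol. Avoid timing recovery with an intact-cell oleate pulse, because removing K-604 drives that signal well beyond vehicle in N9, SH-SY5Y and CHO cells.

Collect treated and vehicle cells before washing and 30, 60 and 120 minutes after identical washes. Solubilize in CHAPS buffer, dilute into micelles, and count the cholesteryl ester made from radiolabeled oleoyl-CoA in ten minutes at 37°C. Once the unwashed sample confirms that inhibition survives this handling in your line, plot protein-normalized activity as a percentage of vehicle at each time.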